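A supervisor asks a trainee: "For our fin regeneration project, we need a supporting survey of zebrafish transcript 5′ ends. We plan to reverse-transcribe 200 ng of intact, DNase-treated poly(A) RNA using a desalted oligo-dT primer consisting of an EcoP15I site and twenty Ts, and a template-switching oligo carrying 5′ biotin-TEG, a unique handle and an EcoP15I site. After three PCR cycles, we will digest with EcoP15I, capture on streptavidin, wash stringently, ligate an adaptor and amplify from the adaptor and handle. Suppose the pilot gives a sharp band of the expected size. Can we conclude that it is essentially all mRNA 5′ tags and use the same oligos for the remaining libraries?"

I start with what puts a molecule in that band. It needs to be captured, carry the handle, accept the adaptor and have the right length. EcoP15I cuts about 25 to 27 bases from its site regardless of the intervening sequence, so the enzyme sets the length. A sharp band tells me that digestion and ligation worked, and I need to consider what else could lie next to the handle.

The oligo-dT primer also carries a site, so it could yield similarly sized fragments consisting mostly of Ts. Those lack both biotin and the handle, however, and stringent washing followed by handle-specific amplification should exclude them. Concatemers of the switching oligo are suppressed by its 5′ biotin-TEG. DNase treatment makes genomic DNA an unlikely source, and intact poly(A) RNA limits tags from broken transcripts.

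That leaves products in which the switching oligo is attached to the wrong sequence. Reverse transcriptase can switch at a premature stop, and the oligo can invade at an internal C-rich stretch of the growing cDNA. Both happen on intact RNA, and the protocol has no cap selection to remove them. Switching directly onto unused oligo-dT primer could also give an insert-free product with biotin, the handle and two opposed sites. I am unsure how efficiently such a short molecule would be cut, but the internal products would be processed just like genuine ones. They would survive every wash and give exactly the expected size. Using only three initial PCR cycles does not help, because they arise during reverse transcription.

The oligos may well be adequate for a supporting survey, but the gel cannot distinguish a mostly genuine library from one with a substantial false fraction. I would not conclude that the band is essentially all 5′ tags. I would sequence the pilot shallowly and commit these oligos to the remaining libraries only if the tags map predominantly at or near annotated transcription starts, with few poly(A) or oligo-derived reads.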